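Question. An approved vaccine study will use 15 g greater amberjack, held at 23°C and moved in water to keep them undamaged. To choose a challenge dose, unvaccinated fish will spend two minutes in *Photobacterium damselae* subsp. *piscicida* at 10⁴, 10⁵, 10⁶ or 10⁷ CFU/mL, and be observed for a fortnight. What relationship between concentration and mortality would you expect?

Model answer. The dose is measured on one side of a barrier but acts on the other. When passage is limiting, the amount supplied says little about the amount arriving, and susceptibility is underestimated. Thick slices of fixed tissue, for example, are poorly digested by a DNA-cutting enzyme that works in thin ones, possibly because it cannot diffuse far enough.

Here the bacteria have only two minutes to gain a hold on sound skin and mucus. I would suspect a low, irregular curve, which could be mistaken for evidence that amberjack tolerate the infection.

In the related yellowtail kingfish, such baths kill few intact fish even at 10⁷ CFU/mL, with no dependable trend, probably because entry is poor. Titration is unlikely to fix that, whereas a 1–2 mm tail cut makes mortality dose-dependent. Amberjack need their own check. With approval for wounding, compare intact fish with fish cut under anesthesia just before immersion, using about 20 per dose across two tanks for each treatment. If entry is limiting, only the cut fish should show a clear rise. Include sterile-bath tankmates as well: marked kingfish groups can share tanks because uninjured fish rarely become infected by contact, but confirm this before mixing amberjack.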